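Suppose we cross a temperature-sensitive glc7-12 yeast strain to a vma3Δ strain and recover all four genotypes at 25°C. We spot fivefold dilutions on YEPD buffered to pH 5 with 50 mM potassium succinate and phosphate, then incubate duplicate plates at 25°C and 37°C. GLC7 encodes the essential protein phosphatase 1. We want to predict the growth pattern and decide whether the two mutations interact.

The pH 5 buffer is the detail that changes the prediction. A spot's growth depends on genotype, temperature and medium together, and this medium suppresses glc7-12, as it does rsp5-1.

To see what follows, define fitness W as growth relative to wild type on the same plate. If one mutation leaves a fraction g of normal growth, and another independently leaves a fraction v of what remains, then:

W(double, expected) = g × v.

Assuming that 37°C is always restrictive sets g to zero. The product is then zero, and a failed double mutant seems to mean nothing. On pH 5 plates, however, glc7-12 grows clearly at 37°C, so the product predicts visible growth. The double mutant should actually grow very poorly, and that shortfall is the interaction. At 25°C, it should resemble vma3Δ.

Each step follows from this reasoning.

1. Because g depends on medium, spot glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. Mutant growth at 37°C only with buffer indicates suppression. Growth on both calls for checking the strain and incubator.
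2. Because the terms must share conditions, put all four genotypes on each pH 5 plate, using independent spores. Confirm the vma strains by poor growth at pH 7.5.
3. Estimate g and v on that plate, and compare the double mutant with their product.
4. Because W measures only growth, assay protein function separately. For example, examine Pma1 ubiquitination and surface level after two hours at 37°C in pH 5 medium. Shift the double mutant and vma3Δ together, and use FM 4-64 uptake to exclude a general endocytosis block.

The evidence for suppression is qualitative and its mechanism is unknown, so measure g instead of setting it to one. To separate acidity from salt effects, vary pH at matched salt concentration.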